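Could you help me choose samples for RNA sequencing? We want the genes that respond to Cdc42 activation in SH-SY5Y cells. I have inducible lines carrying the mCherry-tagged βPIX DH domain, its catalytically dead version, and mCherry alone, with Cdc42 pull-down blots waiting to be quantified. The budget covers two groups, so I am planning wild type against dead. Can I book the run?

A DH domain is also the site through which myosin II binds and inhibits Dbl-family GEFs. Your dead fragment may therefore displace endogenous GEFs and raise Cdc42-GTP. If both groups have active Cdc42, the genes you want will cancel out.

Quantify the blots before booking. Divide pulled-down by total Cdc42, then express each fragment line relative to mCherry at matched expression. The effect has limited support and is inconsistent across labs, so let your own values decide.

If both fragments raise Cdc42-GTP, sequence wild type against mCherry. If only wild type does and the mutant sits at baseline, your design stands.

Before attributing genes to Cdc42, measure Rac1 as well, and keep growth factor exposure and harvest times identical. To investigate a shared rise, precipitate endogenous βPIX with an antibody recognizing a region outside the DH domain, and look for less myosin IIB per unit recovered. See also whether 50 µM blebbistatin for 30–60 minutes mimics the rise. Neither proves displacement came first, since active Cdc42 can itself break up the complex.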